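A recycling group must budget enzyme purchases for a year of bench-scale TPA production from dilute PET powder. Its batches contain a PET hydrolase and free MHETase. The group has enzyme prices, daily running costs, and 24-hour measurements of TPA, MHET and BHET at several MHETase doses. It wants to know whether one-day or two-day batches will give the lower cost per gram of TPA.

Most people would first take the best 24-hour recipe and cost both schedules with it.

**1. Why could that misprice the two-day batch?**

The best dose can change overnight. Free MHETase can retard depolymerization early, even in small amounts, and only later earn its place by relieving MHET inhibition. Conversion may drop with dose on day one but peak at an intermediate dose on day two.

**2. What must be measured before costing?**

At fixed hydrolase and the production solids loading, run MHETase-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Sample twice daily through 48 hours, comparing each with the simultaneous zero-dose control. Published experience is mixed, so verify any crossover in an independent run.

**3. How do those measurements become a cost?**

Conversion equals summed product moles times 192.2 g/mol over initial PET mass. Multiply by TPA's molar share to obtain yield, since purity alone can flatter a slow batch. TPA mass is yield × PET mass × 166.1/192.2. Divide enzyme and running costs by that mass, then compare each schedule at its own cheapest dose.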